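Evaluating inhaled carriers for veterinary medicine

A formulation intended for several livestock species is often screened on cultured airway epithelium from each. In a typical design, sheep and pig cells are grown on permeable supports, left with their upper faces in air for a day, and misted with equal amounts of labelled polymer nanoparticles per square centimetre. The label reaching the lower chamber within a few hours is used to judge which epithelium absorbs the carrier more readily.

This design matches the deposit but leaves the receiving liquid uncontrolled. Epithelia regulate their own surface fluid, and its depth may vary severalfold between cultures. Particles in deeper fluid start more dilute and farther from the cells, so a capable epithelium can appear sluggish.

Measure the fluid at dosing time on about ten unrinsed spare supports per species. Collect it by micropipette and calculate depth in µm as 10 × volume (µL) / area (cm²). Use confocal microscopy below about 10 µm. After adding the depth contributed by the mist, estimate concentration in µg/mL as 10 × dose (ng/cm²) / total depth (µm).

Harvest exposed cultures both early and late, assaying two pooled surface rinses, the cells and the lower medium separately. A culture with deeper fluid that retains carrier on top and eventually catches up may owe its delay to that fluid. Since direct evidence is limited, test this by equalizing depths and confirming barrier integrity. The concern diminishes when depths agree or only late, low-dose results are compared.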